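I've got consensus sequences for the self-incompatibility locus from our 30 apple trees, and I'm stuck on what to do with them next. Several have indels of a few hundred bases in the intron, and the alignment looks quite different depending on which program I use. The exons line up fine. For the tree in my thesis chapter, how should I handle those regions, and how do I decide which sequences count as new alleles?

I'd build the main tree from the exons and leave out the intron. Assuming this is the S-RNase gene, its intron varies greatly in length between alleles, and disagreement between programs means those positions aren't reliably homologous. Keep the intron sequences for comparing close alleles, and report their lengths.

First make sure each sequence represents one allele. Diploid apples normally carry two different S alleles and triploids usually three, so a single consensus per tree may be a blend or may miss one. If needed, cluster the reads by length and sequence and make a consensus for each cluster. A tree with only one allele suggests PCR dropout, which allele-specific primers can check.

Then collapse identical sequences, add published Malus alleles, align the translated exons with MAFFT L-INS-i, and map the codons back with PAL2NAL. Run IQ-TREE with automatic model selection and 1,000 ultrafast bootstraps, treating 95 or above as good support. Pear alleles intermingle with apple ones, so they make a poor outgroup, and an unrooted or midpoint-rooted tree is fine. As a supplementary check, add the intron blocks that survive trimAl and see whether the supported groups hold. Present it as a tree of alleles, since it won't reflect cultivar relationships.

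To judge novelty, BLAST each allele against GenBank and compare its protein with the closest named ones, checking the source papers because some alleles have been renumbered. I'd treat an identical protein with only intron or synonymous differences as a variant of a known allele. Amino acid changes, especially in the hypervariable region, make it a candidate new allele, although one or two may leave specificity unchanged and there is no universal cutoff.

Confirm candidates by independent PCR and Sanger sequencing, ideally across the full coding region, and deposit them in GenBank. Call them putative new alleles in the thesis, because demonstrating a new specificity takes controlled pollinations.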